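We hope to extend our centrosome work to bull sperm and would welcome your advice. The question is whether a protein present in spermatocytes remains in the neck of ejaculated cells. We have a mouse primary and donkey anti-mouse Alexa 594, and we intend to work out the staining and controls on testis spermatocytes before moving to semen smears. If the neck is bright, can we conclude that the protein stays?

A quick yes could mistake bound secondary for retained protein. Most donkey and goat IgG conjugates label the centriolar region of mature Drosophila melanogaster sperm by themselves, and spermatocyte controls can miss it. Bull sperm may or may not behave likewise.

Put your controls on the semen smears: one with secondary only and one without antibodies, imaged identically. If only the first shows a neck spot, try an alpaca VHH or chicken IgY secondary, the remedy in flies, and recheck. If both are blank, continue with your donkey reagent and validate the primary separately.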